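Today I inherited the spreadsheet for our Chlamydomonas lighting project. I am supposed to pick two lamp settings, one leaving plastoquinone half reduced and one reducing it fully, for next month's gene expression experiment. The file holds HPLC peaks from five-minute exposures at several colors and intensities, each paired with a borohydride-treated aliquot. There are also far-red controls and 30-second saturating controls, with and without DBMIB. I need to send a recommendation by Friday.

Ordinarily I would call far-red zero, call saturating light 100, and pick the lamps nearest 50 and 100. The flaw is that the upper control is no ceiling. It leaves something like half of all plastoquinone reduced, and five minutes under a modest lamp can reach two-thirds. My "fully reduced" choice could thus be well short of the strongest treatment. DBMIB cannot settle this, since it only checks the pool that responds quickly.

So my first column will be F, the untreated plastoquinol peak over its borohydride partner. I will choose settings with clearly separated F values and quote their spectrum, intensity and duration, along with both controls.

My second column will be 100 × (F − F_far-red)/(F_saturating − F_far-red), with anything above 100 retained. That denominator may be only about 0.3, so I must propagate the control errors.

I should rename the treatments "lower reduction" and "higher reduction." Stored quinone probably contributes to both, though that remains an inference. Before committing, I will measure F and total plastoquinone per cell across the exposure time planned for the expression work.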